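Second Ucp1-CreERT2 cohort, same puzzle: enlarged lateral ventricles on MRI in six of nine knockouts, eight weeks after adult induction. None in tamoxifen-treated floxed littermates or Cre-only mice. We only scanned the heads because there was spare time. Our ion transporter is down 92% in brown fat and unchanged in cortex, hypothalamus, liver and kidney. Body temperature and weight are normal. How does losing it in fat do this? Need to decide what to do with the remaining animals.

My best bet is that you are also deleting the transporter in the choroid plexus, whose ion transport governs CSF production. Ucp1-CreERT2 can recombine in a small fraction of cells there, which cortex and hypothalamus samples would miss. Whether that is enough to enlarge ventricles is uncertain, so first check that the plexus expresses your transporter. Your controls implicate the deletion, but not its location.

Next likeliest is recombination in the ependyma, disturbing CSF flow. A signal from brown fat comes a distant third.

Keep the remaining animals, but pause new inductions. Take three affected knockouts and three controls, dissect the lateral and fourth ventricle plexus separately, and run PCR for the recombined allele plus qPCR across the floxed exon, with brown fat as the positive control. Normal qPCR won't clear the plexus, since intact cells mask sparse loss. Perfuse another two or three per group for transporter staining or in situ hybridization against the deleted exon, examining the plexus, ependyma and aqueduct. Include knockouts with normal ventricles, since weaker deletion there would support the link.

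Rescan the rest in four weeks, and ask your vet to set endpoints for weight loss, lethargy and unsteady gait.

If the plexus shows deletion, test causation with intraventricular AAV-Cre in floxed mice, name the site when reporting specificity, and treat your metabolic data as potentially confounded. If it is intact, map recombination with an Ai14 cross on your tamoxifen schedule, and see whether Adipoq-CreERT2 reproduces the enlargement before attributing it to fat.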